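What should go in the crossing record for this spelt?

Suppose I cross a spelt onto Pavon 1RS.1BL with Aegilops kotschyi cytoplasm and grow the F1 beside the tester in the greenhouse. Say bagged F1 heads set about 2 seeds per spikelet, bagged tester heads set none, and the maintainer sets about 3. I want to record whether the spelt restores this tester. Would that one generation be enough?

The standard practice is to classify the parent straight from its F1, which can mislead when that F1 is nearly sterile. Some such parents have a restorer that shows itself after a backcross to the maintainer. Your F1, however, would be setting about 2 seeds per spikelet, the expected two thirds of full set for one restorer copy. The bags exclude outside pollen, and the empty tester heads confirm that the sterility is holding. You would have seen restoration directly, so skip the backcross and record the spelt as restoring this tester.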